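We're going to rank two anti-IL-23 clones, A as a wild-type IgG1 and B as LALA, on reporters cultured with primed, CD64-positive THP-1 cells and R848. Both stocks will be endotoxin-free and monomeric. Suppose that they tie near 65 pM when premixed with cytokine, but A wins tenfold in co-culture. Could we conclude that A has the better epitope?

Contaminants stimulating the THP-1 cells would be the usual objection, but your clean stocks answer it. My concern is that the target will stream from cells beside the responders, and only one competitor can attach to those cells.

Freshly released material is probably harder to stop than material bound in advance, so a blocker stationed at the source can win without binding any better.

Only A can sit on CD64. You might thus credit its epitope for the work of its Fc, and discard an equally good clone.

Your supposed result is what Fc format alone predicts. Wild-type IgG1 stays around its soluble IC50, with anchoring apparently offsetting the co-culture penalty, while a silenced antibody's IC50 rises roughly tenfold. Make A as LALA and B as wild type, and titrate all four from 100 nM in both assays. Potency should follow the Fc in co-culture and ignore it after premixing. Rank the clones only within the same Fc format.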